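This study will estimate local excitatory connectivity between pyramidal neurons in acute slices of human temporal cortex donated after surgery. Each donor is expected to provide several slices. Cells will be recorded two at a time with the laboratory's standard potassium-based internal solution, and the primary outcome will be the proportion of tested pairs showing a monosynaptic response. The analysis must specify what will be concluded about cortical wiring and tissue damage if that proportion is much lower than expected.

An unexpectedly low proportion will trigger a comparison of internal solutions before it is attributed to sparse wiring or cut axons. The reason is that, in acute rat CA3 slices, the ATP and GTP in standard solution mask most connections between pyramidal cells, despite stable recordings. Such masking has not been established in human cortex, and no correction factor from rats will be applied.

Slices from each donor will be assigned alternately to standard solution or to the same recipe without Mg-ATP and Na2-GTP. For rates of a few percent, recording will continue until each arm contains hundreds of tested pairs. An analyst unaware of the assignment will classify the responses. Amplitudes will be followed over time, because solutions lacking nucleotides can cause rundown.

For each arm, the detection rate will be the number of connected pairs divided by the number tested. A clearly higher rate in the nucleotide-free arm will be taken to indicate masking, and that rate will be presented as a lower bound. Whatever the outcome, the report will give each detection rate together with the solution that produced it.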